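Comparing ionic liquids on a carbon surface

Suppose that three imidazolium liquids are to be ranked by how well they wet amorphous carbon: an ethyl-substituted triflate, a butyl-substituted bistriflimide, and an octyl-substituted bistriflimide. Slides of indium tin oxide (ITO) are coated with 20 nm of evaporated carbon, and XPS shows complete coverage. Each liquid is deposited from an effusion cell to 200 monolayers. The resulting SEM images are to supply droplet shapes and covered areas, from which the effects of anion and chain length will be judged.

Coverage must be established again after deposition, because the liquid itself can move the carbon. Expect such a coating to open by about 200 monolayers with bistriflimides and by about 100 with a short-chain triflate. Even a continuous octyl film may contain pinholes with nanodroplets on ITO. A ranking made at 200 could therefore mix wetting with coating failure. The likely error makes carbon appear less wettable, by an unknown amount that replication cannot reduce.

1. Prepare 25, 50, 100, 150, and 200 monolayers of every liquid on both coated and bare slides, retaining undosed references of each. Convert thickness to dose using h = [M/(N_A ρ)]^(1/3), where M is molar mass, N_A is Avogadro's constant, and ρ is density. One monolayer is about 0.7–0.8 nm.

2. Examine gaps and pinholes by SEM at 20,000–100,000× before measuring anything. Oxide grain texture, retracted carbon, and small droplets among much larger ones are the warning signs. Everything else depends on this inspection.

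3. Test doubtful patches by AFM for steps matching the coating thickness. Renewed indium signal in XPS corroborates exposure, although overlying liquid can conceal it.

4. Reject damaged patches and coating borders, which liquid can undercut. Use separate bare slides as controls, since droplets next to a coating may be enlarged.

5. Rank the liquids at a shared dose that leaves every coating intact. The triflate will probably set the ceiling, making 50 monolayers a sensible candidate. Damaged specimens yield only apparent angles on an altered surface, so repeat at lower doses before deriving adhesion.

6. Review all doses together, and compare roughness, which coating can increase. A short-chain liquid may form a film first and droplets later, so droplets need not signify weak attraction.

These limits rest largely on qualitative SEM, which leaves open whether carbon disperses or detaches and contracts. Repeat the series whenever the liquid, support, or coating process changes.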